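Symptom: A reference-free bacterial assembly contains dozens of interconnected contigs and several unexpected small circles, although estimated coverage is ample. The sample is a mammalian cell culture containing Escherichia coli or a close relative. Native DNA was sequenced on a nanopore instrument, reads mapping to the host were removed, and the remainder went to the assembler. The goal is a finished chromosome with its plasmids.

Likely cause: Host repeats escape alignment, count towards apparent coverage and assemble into tangles and plasmid-like circles. Random downsampling leaves their proportion unchanged.

Remedy: Admit only reads bearing Dam adenine methylation, which mammals lack.

1. Repeat basecalling with a suitable 6-methyladenine model. Retain the MM and ML tags, which FASTQ export usually discards.
2. Remove host reads, including mitochondrial ones, and keep them as controls.
3. At the Dam sites within each read, treat probabilities over 0.8 as methylated and under 0.2 as unmethylated. Ignore the others.
4. Provisionally accept reads with three or more called sites, at least half methylated. Adjust until almost no controls qualify.
5. Recalculate coverage as accepted bases over genome size, and reassemble.

Verification: Each plasmid should be methylated and match no host repeat. Seek missing small plasmids among rejected reads and by PCR. This remedy has had little testing, so compare it with your original assembly and one from equally many random non-host reads.

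Limits: It cannot handle amplified DNA or Dam-negative strains, or separate two Dam-positive species.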